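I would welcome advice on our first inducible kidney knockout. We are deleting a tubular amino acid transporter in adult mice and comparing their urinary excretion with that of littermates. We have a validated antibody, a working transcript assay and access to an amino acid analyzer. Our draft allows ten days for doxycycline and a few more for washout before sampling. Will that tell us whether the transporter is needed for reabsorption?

An early collection could label an important transporter dispensable. Deleting the gene stops new supply, but long-lived tubular cells keep using the protein they already have. With a stable transporter, roughly two thirds may remain in cortex at two weeks, although the transcript is almost gone.

Plan around week five. Give both genotypes, at the same age, 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. Have isocaloric 18% and 40% casein groups running by day 28, since a defect may emerge only when the load exceeds reserve capacity. Use days 32–34 for cage habituation, feeding for 16 hours from lights-off. Gather urine for a full amino acid profile on days 35–36, then harvest plasma and kidneys.

Use your antibody on separate cortical and medullary membrane preparations. Trust a negative urine result only if normalized cortical signal is down to about a tenth of control.

Five weeks is a starting point based on little evidence. Pilot blots at weeks two, four and five will show what your protein needs.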